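Seeing that a protein fragment still binds after denaturing purification, I might declare it unharmed. Yet in a fragment with two binding motifs, the strong one can conceal a badly impaired weak one. Possibly a little local structure normally holds them in register and fails to re-form.

My other reading concerns a nanobody that detects histones H2A and H2B together, probably because they reunite on the blotting membrane. Either histone alone gives a blank lane. In both examples, all the supposedly essential material is present, but something that enables recognition has gone.

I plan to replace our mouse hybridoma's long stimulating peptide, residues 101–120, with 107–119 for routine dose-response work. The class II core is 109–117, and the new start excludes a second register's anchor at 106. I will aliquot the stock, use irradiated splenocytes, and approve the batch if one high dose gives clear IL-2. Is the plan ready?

I am about to accept a simplified reagent because it still does something. Loss of surrounding support commonly weakens binding without abolishing it, and a generous test hides the damage. My core could keep working like the strong motif, while residues 105 and 106 go missing like the second histone. The batch would pass, and later I might blame shifted curves on the cells. Gentler handling would protect a fold, but cannot supply residues I never ordered.

So the order needs changing. Those residues are P-4 and P-3 relative to the core, and can contribute severalfold to potency, probably by reinforcing MHC binding. Glycine spacers recover only some of it. The evidence is mostly from one epitope, but removing a competing anchor can lose more than it gains. I will make native 105–119 the default and run full titrations beside the parent and 107–119, with matched terminal chemistry. Approval will require the parent's EC50 and maximum in repeated experiments.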